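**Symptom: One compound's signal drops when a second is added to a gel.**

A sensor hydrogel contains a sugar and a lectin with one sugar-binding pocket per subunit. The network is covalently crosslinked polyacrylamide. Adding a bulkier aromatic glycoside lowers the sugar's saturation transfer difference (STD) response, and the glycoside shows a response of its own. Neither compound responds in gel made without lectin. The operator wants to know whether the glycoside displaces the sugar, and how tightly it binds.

**Diagnosis:** A falling STD response is ambiguous when it comes from a small gelator exchanging with its own fibres. Such fibres have no fixed number of sites, so an additive may join them and even stiffen the gel. Interpretation then requires dissolved gelator measurements and solid-state NMR evidence of incorporation.

Here the network is covalent, and the sugar is not one of its building blocks. Both compounds receive saturation through a protein with a fixed number of pockets. Competition is the appropriate reading, and the standard analysis applies.

**Procedure:**

1. Prepare a glycoside concentration series, including zero. Hold lectin, sugar, pH and temperature constant, with the ligands in excess over protein. Allow time for diffusion throughout each gel.
2. Choose a saturation frequency that reaches the protein but neither ligand, and a distant reference such as 40 ppm. Confirm that the lectin-free blank stays silent at the highest dose.
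3. Record several saturation times between 0.25 and 6 seconds. For a resolved sugar peak, calculate STD = (I₀ − Isat)/I₀, where I₀ is the reference intensity and Isat is the saturated intensity.
4. Fit STD(t) = STDmax[1 − exp(−kt)]. Use the initial slope, STDmax × k, to reduce relaxation and rebinding bias.
5. Plot that slope against glycoside concentration and fit the concentration that halves it, the IC₅₀.
6. Estimate the glycoside's dissociation constant as Ki = IC₅₀/(1 + [sugar]/Kd). Here Kd is the sugar's dissociation constant, obtained from a separate titration if necessary. Use a full binding equation if the protein appreciably depletes either ligand.
7. Repeat with more sugar. Competition should move the IC₅₀ upwards while leaving Ki about the same.

**Resolution:** If the series behaves this way, report displacement and the estimated Ki. There is no need to measure a solid fraction or search for co-assembly.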